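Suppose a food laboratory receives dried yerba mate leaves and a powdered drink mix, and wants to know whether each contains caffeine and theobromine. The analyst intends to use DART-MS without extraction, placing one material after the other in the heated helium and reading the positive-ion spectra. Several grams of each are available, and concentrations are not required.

Each spectrum sums the current sample's vapour, the background and vapour from debris already in the inlet. Bare powder adds debris, and so does a leaf in forceps as it scorches and sheds. Only vapour is needed, so the remedy is a porous barrier that retains solids.

Fold filter paper twice into a cone, and load its tip with 10 mg of leaf or 20 mg of powder. Clamp it shut with the tip on the gas axis. Analytes pass through, often somewhat weakened, and an empty cone reveals background and any remaining carryover.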